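A protein chemist would naturally assume that a good storage buffer is also a good test buffer. Yet the concentrated ammonium sulfate that preserves the protease inhibitor PAI-1 also hides its sensitivity to copper, possibly by stabilising it or weakening copper binding.

Fungal geneticists likewise trust the sugar that supports wall-free cells during DNA uptake. In Ilyonectria, however, the usual sorbitol almost abolishes transformation while mannitol permits it, for unknown reasons. The shared pattern is that an abundant helper changes the outcome.

**Worked case**

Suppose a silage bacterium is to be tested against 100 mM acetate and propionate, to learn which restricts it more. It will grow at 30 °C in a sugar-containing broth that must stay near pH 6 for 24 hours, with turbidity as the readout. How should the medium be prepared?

The job calls for a stabilising additive, and a large, fixed dose of one can become an unrecorded treatment. Here that additive would be buffer. Whereas salt protects PAI-1, strong phosphate can intensify acid inhibition in a gut anaerobe, possibly through ionic strength. For the silage organism this is only a suspicion, but both acids could be overrated.

Buffer that permits normal growth alone may still magnify or reverse an acid's effect, so test the combinations. Prepare each acid and an acid-free control with 0, 10 and 50 mM phosphate, all at pH 6. Inoculate from three independent cultures, then divide each blank-corrected reading by the control with matching buffer. Measure final pH, adopt the lowest concentration that holds it within 0.3 units, and confirm that the acid effects agree at neighbouring concentrations.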